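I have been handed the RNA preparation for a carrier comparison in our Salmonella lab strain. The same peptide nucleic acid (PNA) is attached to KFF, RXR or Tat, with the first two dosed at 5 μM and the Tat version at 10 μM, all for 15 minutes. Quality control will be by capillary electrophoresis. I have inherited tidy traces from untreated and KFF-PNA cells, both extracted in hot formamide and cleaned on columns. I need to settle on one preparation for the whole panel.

Those traces cannot vouch for the Tat arm. Hot formamide can leave RNA from Tat-PNA cells with strongly displaced 23S and 16S bands while KFF and RXR conjugates look normal. The column doesn't cure it, and a pilot with Tat alone would miss it. Our instrument also infers size from migration, so I could end up blaming the treatment for something my extraction did. I need to test every intact conjugate.

My default will be lysozyme, and I will work in this order.

1. For each carrier, I will set up targeting conjugate, scrambled conjugate, free peptide and no treatment, with about five million cells apiece.
2. I will stop the exposure with RNAprotect Bacteria, wait 10 minutes and spin at about 21,000 × g for 20 minutes at 4°C.
3. I will give the pellets 5 minutes at room temperature in TE, pH 8.0, with 0.5 mg/mL lysozyme, vortexing briefly three times.
4. I will add 3.5 volumes of RLT, then absolute ethanol at 1.5 times the combined volume, and purify on miRNeasy columns. That makes 60% ethanol, which helps retain short RNAs.
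5. I will overlay treated and untreated traces. I will also run equal loads of 60–100 ng on a 6% polyacrylamide, 7 M urea gel stained with SYBR Gold, since I don't know how the artifact would look in a capillary.

If anything fails to line up, or if we want to keep formamide, I will split treated cultures between the two lyses and hold the columns constant. A displacement that the scrambled conjugate shares and a change of lysis removes is no evidence of antisense damage.

This behavior is known from just one strain at about a million cells per mL, and its mechanism is untested. I will take its direction and size from my own samples.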